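A baseline with activity of its own can swallow a real effect. Today's reading was about CLR03, meant as a harmless counterpart to the inhibitor CLR01. Without serum, higher doses harm fibroblasts, for reasons unknown. The control signal drops, and the inhibitor seems to achieve less than it does.

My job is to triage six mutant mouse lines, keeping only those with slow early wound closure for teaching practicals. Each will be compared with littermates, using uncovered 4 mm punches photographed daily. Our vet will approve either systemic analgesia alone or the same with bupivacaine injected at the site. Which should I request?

The second option puts an extra drug into the very tissue that defines normal, and if normal sinks, defects get harder to see. The littermates would be my CLR03 wells, and I could discard exactly the lines I want. Since the mutants would be dosed too, any change must apply to both groups.

Local bupivacaine can slow early healing enough to erase a genotype difference, with no warning from the day of closure. I'll request systemic analgesia alone, identical throughout because it may affect healing too. The evidence on bupivacaine is inconsistent between labs, so I'll check in one line, crossing genotype with drug or saline and comparing gaps over days 0–5. No line gets dropped on curves obtained only under bupivacaine.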